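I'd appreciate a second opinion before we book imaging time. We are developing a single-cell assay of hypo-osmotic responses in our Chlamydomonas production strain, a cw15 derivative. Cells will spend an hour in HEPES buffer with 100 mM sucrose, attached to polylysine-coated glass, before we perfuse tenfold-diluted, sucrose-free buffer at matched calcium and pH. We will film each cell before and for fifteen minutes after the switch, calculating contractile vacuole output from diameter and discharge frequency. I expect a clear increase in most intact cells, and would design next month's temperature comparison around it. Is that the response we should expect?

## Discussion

Contractile vacuole output tracks water entry, which depends on the osmotic difference across the plasma membrane. With ordinary HEPES concentrations, 100 mM sucrose should leave the medium somewhat more dilute than the cytoplasm, so vacuoles should cycle slowly at baseline. Removing the sucrose and diluting the buffer then widens the gradient by at least 100 mOsm, a substantial extra load.

The missing wall raises the possibility that cells would burst before responding. However, Chlamydomonas relies on its vacuoles for water balance, and cw15 strains grow routinely in dilute media. Some may be damaged by polylysine or flow, but that would mainly reduce the number of usable cells. An hour in moderate sucrose is also unlikely to dismantle the pumping machinery, and any solute accumulated during that time would increase water entry after the switch. Fifteen minutes should suffice because existing vacuoles can respond without new gene expression.

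An apparent increase could come from something other than osmolarity, but matching calcium and pH removes the main chemical alternatives, and gentle perfusion is unlikely to rival so large an osmotic step. A real increase could be missed if cells enlarged their vacuoles while only frequency was scored. Measuring both diameter and frequency covers that, and comparing each cell with itself removes much of the variation due to size.

A clear increase in most intact cells is therefore the right expectation, held with fairly high confidence, although its division between larger and more frequent discharges is harder to predict. The imaging time can be booked and the temperature comparison planned around it.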